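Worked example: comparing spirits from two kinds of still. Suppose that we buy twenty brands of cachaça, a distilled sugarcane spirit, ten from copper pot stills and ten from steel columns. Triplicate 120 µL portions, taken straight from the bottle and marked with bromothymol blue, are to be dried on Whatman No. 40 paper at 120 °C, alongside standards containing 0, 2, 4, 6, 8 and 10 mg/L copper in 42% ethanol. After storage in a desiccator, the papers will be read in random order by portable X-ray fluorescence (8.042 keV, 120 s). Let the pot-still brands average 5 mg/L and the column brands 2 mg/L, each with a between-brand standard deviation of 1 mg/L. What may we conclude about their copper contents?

I first want to know whether copper in real cachaça gives the same response as copper in ethanol and water. The ethanol strengths should be similar, and the volume, paper and drying temperature are shared, so the spots should spread similarly. Most congeners evaporate at 120 °C, while copper stays behind, and its X-ray emission hardly depends on what it is bound to.

What about the residue, particularly added sugar? At 6 g/L, a spot would carry about 0.7 mg, spread over a few square centimetres of paper that itself weighs roughly 10 mg per square centimetre. So little extra light-element material would attenuate an 8 keV signal by roughly a percent or less. A heavily sweetened brand might wick somewhat differently, which a spike recovery would reveal. To create the whole difference, however, the response per unit copper would have to be 2.5 times higher in one group than in the other. I can't see such dilute residues doing that, although a modest bias could matter for a single bottle near a legal limit.

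That leaves the size of the difference against the scatter. With ten brands per group and a standard deviation of 1 mg/L, the standard error of the difference is about 0.45 mg/L. The 3 mg/L gap gives a t value of about 6.7 on 18 degrees of freedom, with a 95% confidence interval of about 2.1 to 3.9 mg/L.

I would conclude that the pot-still brands really do contain more copper on average, about 5 against 2 mg/L. That fits copper dissolving from the stills, though purchased brands also differ in other production practices, so the comparison does not isolate the cause. The ethanol–water calibration is adequate for this conclusion.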